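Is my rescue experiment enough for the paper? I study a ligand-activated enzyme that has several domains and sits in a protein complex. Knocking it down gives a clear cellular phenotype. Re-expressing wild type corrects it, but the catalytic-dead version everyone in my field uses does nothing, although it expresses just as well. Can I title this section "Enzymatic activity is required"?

Not yet. That substitution may also distort the protein or loosen its hold on a partner, however widely it is used, and a blot shows only how much protein is present. An enzyme inactivated another way can rescue fully where the standard mutant fails, which reverses the conclusion.

The most useful addition is a mutant that blocks activation from a different domain. Change one residue that directly touches the activating ligand, and avoid motifs that may hold domains together. Add a fragment without the catalytic domain, keeping the interaction domain complete. Deplete the endogenous enzyme through its untranslated region, express all variants at matched levels, and record both activity and rescue for each.

A single verified inactive variant that rescues argues against a need for catalysis, even if the others fail. Check it for residual activity, because bulk assays can miss a little, and try the fragment in knockout cells. Failure by every route supports your title without proving it. With your present data, write that the mutant did not rescue and that dependence on catalysis remains unresolved.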